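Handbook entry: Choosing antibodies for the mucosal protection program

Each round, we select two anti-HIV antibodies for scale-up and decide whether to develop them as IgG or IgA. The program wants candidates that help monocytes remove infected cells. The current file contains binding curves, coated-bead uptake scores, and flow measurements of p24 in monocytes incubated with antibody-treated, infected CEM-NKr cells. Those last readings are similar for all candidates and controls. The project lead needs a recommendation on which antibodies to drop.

The usual approach is to drop whatever reads at background, or to break the tie with bead scores, but either could discard the best candidate. CEM-NKr cells can give no uptake even with active antibodies, probably because they are too large for monocytes to enclose. Bead uptake does not establish whole-cell uptake. Repeat the measurement before ranking.

1. **Change to primary CD4+ T cells.** This matters most, because these smaller targets can be engulfed. Purify them by negative selection, activate with phytohemagglutinin for 48 hours, and use three to four days after infection. Accept cultures with 10–40% of viable cells positive for p24.
2. **Run a pilot beside the line.** Findings are mixed across laboratories, and size is only the likely cause. Check the target effect here while settling dose and timing.
3. **Coat 30,000 targets per well for 30 minutes at 37°C.** Titrate across 0.05–1 µg/mL, since one saturating dose can hide potency differences. Include no-antibody wells and an irrelevant control for each isotype.
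4. **Add 90,000 dye-labeled primary monocytes for three hours.** Readings before two hours may miss uptake. THP-1 cells may lack CD89, which would unfairly penalize IgA.
5. **Wash, stain surface CD3, fix, permeabilize and stain p24.** This order exposes targets that are merely attached, so true positives should lack surface CD3.
6. **Calculate specific phagocytosis.** Place the p24 gate using no-antibody wells. Take the percentage of dye-positive monocytes containing p24 with the candidate and subtract the percentage with its irrelevant control. This removes nonspecific uptake.
7. **Rank candidates and isotypes on the primary-cell curves.** Image the finalists, because ingested virions or fragments also carry p24.

Drop a candidate for inactivity only when it stays at background on targets that a positive control antibody causes to be engulfed. Until then, record the CEM-NKr results as inconclusive.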